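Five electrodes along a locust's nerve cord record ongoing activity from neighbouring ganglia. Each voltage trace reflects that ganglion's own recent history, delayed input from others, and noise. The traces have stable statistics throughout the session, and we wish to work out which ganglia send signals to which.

Suppose y(t) = x(t−1)² + noise, with x zero-mean and Gaussian. Since third moments vanish, y is uncorrelated with x's past, and a linear model misses the link.

Now let z(t) = x(t−2)² + noise. Then y(t−1) contains precisely the term driving z, so the model draws y → z, which does not exist. Independent phase shuffling destroys this correlation, making the invented edge significant. Such proxies plausibly explain why a few nonlinear couplings can fill a partial directed coherence (PDC) network with errors.

However, given x(t−2), y(t−1) adds no information about z(t). We should therefore select lagged variables successively by conditional mutual information, estimated from nearest neighbours, stopping at insignificant gains. Writing I for mutual information, each driver scores

I(future; its selected lags | other selected lags)/I(future; all selected lags).

This is partial mutual information on mixed embedding (PMIME). Compare its nonzero edges with PDC's. A much denser, conflicting PDC graph is suspect throughout.

The argument guarantees nothing for frequency-specific coupling, where PMIME can fail. There PDC suits linear links, and nonlinear ones remain undetermined. Findings vary between groups, so verify recovery on simulated cords with known connections.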